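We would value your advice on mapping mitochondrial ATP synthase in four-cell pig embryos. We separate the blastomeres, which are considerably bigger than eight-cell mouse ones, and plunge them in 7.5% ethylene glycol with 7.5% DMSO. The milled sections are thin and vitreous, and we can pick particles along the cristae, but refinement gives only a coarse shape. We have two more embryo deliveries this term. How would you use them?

Most people would freeze both batches as before and collect more particles. That leaves a possible handicap in place, because cryoprotectant beyond what vitrification requires makes proteins stand out less and align poorly. Your clean sections cannot tell you whether you have overshot.

Spend the first delivery finding the minimum. Your concentration is the one used for entire mouse embryos. Their isolated 6/8-cell blastomeres need only about a third of it, vitrifying consistently at 2.33% of each compound and incompletely at 1.75%. Your bigger cells may well require more.

Try final concentrations of 7.5%, 5%, 3.5%, 2.33% and 1.75% of each, introducing the stronger mixtures in stages. Hold blotting constant and leave room between cells. Examine lamellae from several cells per condition, including their interiors, and select the weakest mixture that is reliably free of crystals.

Then compare its contrast with your current images, matching defocus and section thickness. How much resolution this change alone buys is still uncertain. Use the second delivery for collection at the selected dose, reserving some cells to confirm that they form blastocysts after reaggregation.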